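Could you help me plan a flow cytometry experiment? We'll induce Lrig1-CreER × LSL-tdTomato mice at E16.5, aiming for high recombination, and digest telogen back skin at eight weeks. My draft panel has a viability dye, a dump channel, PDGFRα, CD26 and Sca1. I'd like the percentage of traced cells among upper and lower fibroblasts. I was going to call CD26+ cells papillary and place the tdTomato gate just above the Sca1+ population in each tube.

Change how you set that gate, because lower dermal cells are not a negative population. In adult back skin, an efficient E16.5 Lrig1 trace includes dermal sheath, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. A threshold placed above those cells would cut away real signal and make the lower dermis negative by definition.

1. Set aside about three mice of the same genotype from uninjected mothers. Harvest them at eight weeks in telogen alongside the induced animals. These are your negative controls for induction.
2. Fix a strip of back skin from every mouse before digestion. A suspension loses position, and your panel won't separate sheath from reticular fibroblasts.
3. Digest the remaining skin identically in both groups, retaining the fat layer. Gate live, single, dump-negative PDGFRα+ cells.
4. Place the tdTomato threshold above the main nonfluorescent peak in never-induced samples and hold it fixed. Count any bright cells in those samples as background label. They may reflect recombination without tamoxifen, so don't shift the gate to hide them.
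5. Keep Sca1 as a lower dermal marker, but drop CD26 as your definition of papillary cells, because most telogen fibroblasts carry it. Don't add Dlk1, as the protein is lost after birth.
6. For each mouse, divide tdTomato+ PDGFRα+ events by all PDGFRα+ events, separately within the Sca1+ and Sca1-negative gates.
7. Calculate the same fraction on sections of the fixed strips for every anatomical compartment, with sheath and reticular dermis kept apart.
8. Subtract the never-induced mean from the induced values for each gate and compartment.

Retain the mice that have red Sca1+ cells, and report the excess over background as the fraction your induction labelled, using the sections to assign it to layers.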